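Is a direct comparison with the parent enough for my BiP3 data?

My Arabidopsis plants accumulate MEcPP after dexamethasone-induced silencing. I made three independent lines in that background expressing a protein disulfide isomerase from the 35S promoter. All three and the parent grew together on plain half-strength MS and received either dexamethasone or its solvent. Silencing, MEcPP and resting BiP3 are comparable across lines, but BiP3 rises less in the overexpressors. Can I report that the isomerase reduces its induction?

Yes, provided the usual statistics support it. Experiments like this become misleading when the transgene is switched on with estradiol. That chemical can itself lower MEcPP-triggered unfolded protein response markers, even in plants without an estradiol-responsive construct, so the stressed parent must then receive it too. Your isomerase runs from 35S, and none of your plants received estradiol. Every genotype had the same chemical treatments, so your existing comparison is the right one.

Calculate y = Ct(reference) − Ct(BiP3) for every biological replicate. Within each line, subtract the solvent mean from the dexamethasone mean to obtain log2 induction. Then subtract the parent's induction from each overexpressor's induction. A negative value indicates a weaker response.

Fit a two-way ANOVA with line and dexamethasone as factors, and report those three contrasts with confidence intervals adjusted for multiple comparisons. Agreement among independent lines argues against an insertion effect, while comparable silencing and MEcPP argue against a weaker trigger. You can write this up without adding any treatment groups.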